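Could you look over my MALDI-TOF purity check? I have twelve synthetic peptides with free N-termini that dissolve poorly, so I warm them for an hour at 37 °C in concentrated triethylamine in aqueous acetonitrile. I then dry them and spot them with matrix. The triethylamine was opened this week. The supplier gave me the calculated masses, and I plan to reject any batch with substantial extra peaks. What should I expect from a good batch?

Even a good batch may show an extra peak at +26.016 Da. New or distilled triethylamine can carry acetaldehyde, which forms a Schiff base with the N-terminus, so your preparation could make you reject sound material.

Mix n-propylamine into the solution at 7–9 mol% of the triethylamine, wait 20 minutes at room temperature, and then add peptide. Yields are poorly characterized, so spot one peptide prepared with untreated amine, with pretreated amine and without amine. A peak confined to the untreated preparation should not count against the supplier.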